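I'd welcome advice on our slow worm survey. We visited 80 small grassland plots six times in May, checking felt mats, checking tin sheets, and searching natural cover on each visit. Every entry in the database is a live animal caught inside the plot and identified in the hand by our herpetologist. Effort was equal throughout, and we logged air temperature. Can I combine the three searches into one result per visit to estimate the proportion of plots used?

Yes, combine them and fit a standard occupancy model.

Pooling causes trouble when an empty plot can yield a record, as when old droppings are judged fresh or a call is wrongly placed inside the boundary. Each sign then needs its own true and false detection probabilities, made estimable by grading observations as ambiguous or unambiguous. Your records are all live animals identified in the hand within the plot. Species, place, and date are certain, so there is no false detection rate worth estimating.

Score each visit 1 if any search found a slow worm and 0 otherwise. Fit z ~ Bernoulli(ψ) for plot use and y ~ Bernoulli(z·p) for each visit, where p is the chance of finding the species by any of the three searches. Let logit(p) depend on temperature, which affects how much reptiles use cover. The repeat visits account for missed animals, which a raw proportion of positive plots would ignore.

Check fit by comparing observed detection histories with simulated ones, and report ψ with its interval as use during May.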